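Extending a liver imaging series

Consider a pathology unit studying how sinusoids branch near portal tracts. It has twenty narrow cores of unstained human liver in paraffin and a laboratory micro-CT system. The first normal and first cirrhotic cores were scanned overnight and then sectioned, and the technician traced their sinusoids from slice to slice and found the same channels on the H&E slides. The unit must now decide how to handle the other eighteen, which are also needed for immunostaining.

The remaining cores should be scanned in paraffin with the same settings.

A change of preparation is warranted when a laboratory instrument cannot separate liver from wax even with narrow cores, long exposures, drift correction and phase retrieval. In that event, fixed, unstained tissue can be freeze-dried so that air outlines its spaces, and embedded after scanning for H&E and immunostaining. On the modest evidence available, architecture is largely retained, but a piece may contract to two-thirds of its length, or about 30% of its volume.

Here the technician has already followed the sinusoids and confirmed them by histology in both kinds of tissue. Contrast is therefore adequate for the question, and drying would add handling and shrinkage for no needed gain.

Mount each core firmly, repeat the acquisition and reconstruction, and then section and stain as usual. Use vessels as landmarks to place each slide within its volume. Because success with wax does not always transfer between laboratories, anyone adopting these settings elsewhere should repeat the comparison with sections on their own instrument.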